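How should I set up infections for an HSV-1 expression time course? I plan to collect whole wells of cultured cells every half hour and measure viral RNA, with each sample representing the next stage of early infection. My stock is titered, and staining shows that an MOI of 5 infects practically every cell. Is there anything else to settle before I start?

The standard recipe is cold binding followed by 37°C, but expression still starts hours apart in different cells. Even synchronizing nuclear entry leaves most of that spread, which apparently develops later.

Bind for an hour at 4°C, wash cold, then **warm rapidly to 39°C and stay there**. That matters most. Also go to MOI 20, which shortens the gap between the first and typical cell even when all are already infected. Run mocks equally warm. Evidence is mostly from a heat-responsive reporter in Vero cells, so verify with a native gene in yours.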